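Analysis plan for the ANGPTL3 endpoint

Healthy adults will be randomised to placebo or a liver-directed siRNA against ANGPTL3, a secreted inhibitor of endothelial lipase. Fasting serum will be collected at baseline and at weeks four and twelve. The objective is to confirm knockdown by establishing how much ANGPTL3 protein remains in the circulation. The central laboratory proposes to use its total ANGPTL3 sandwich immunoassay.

**Assay choice.** A total assay misleads when it is used to estimate the serum ANGPTL3 able to inhibit endothelial lipase, because it includes abundant monomer that is probably inactive. The present objective is the amount of protein remaining in any form. Monomer belongs in that count, so the proposed assay is appropriate.

**Measurement.** All samples from a participant will be run in duplicate on one plate, by staff blinded to allocation. Plates will be balanced between arms and will carry common quality controls.

**Endpoint.** Percentage knockdown at each visit will be calculated as 100 × (1 − visit concentration / baseline concentration).

**Model.** Log concentration will be analysed in a repeated-measures model with terms for treatment, visit, their interaction and log baseline. Values below the quantification limit will be treated as left-censored, and their frequency will be tabulated by arm.

**Reporting.** Treatment differences will be back-transformed and given as placebo-adjusted percentage reductions with 95% confidence intervals. Knockdown will be judged on the reduction in total ANGPTL3 at week twelve.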